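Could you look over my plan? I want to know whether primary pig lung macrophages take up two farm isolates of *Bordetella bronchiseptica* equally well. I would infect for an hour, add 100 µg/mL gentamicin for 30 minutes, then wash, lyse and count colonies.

A quick count could mistake surviving outside bacteria for uptake. Anecdotally, strain S798 needs about 1 mg/mL for complete killing in 30 minutes, and J774A.1 macrophages yield only around 0.01% of its inoculum, so a few survivors matter. Neither figure is established for your system.

Expose each isolate's full inoculum, in medium without cells, to 0, 0.1, 0.3 and 1 mg/mL for 30 minutes, then wash and plate everything. The untreated control must grow. Use the lowest dose that clears both isolates, and compare uptake once lactate dehydrogenase release near uninfected levels confirms intact macrophages.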